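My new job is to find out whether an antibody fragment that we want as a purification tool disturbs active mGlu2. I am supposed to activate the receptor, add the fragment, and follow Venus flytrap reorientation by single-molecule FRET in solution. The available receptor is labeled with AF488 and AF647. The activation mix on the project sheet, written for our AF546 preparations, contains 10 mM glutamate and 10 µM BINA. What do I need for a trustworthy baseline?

The donor has changed, so I have to reconsider the mix. AF488 means exciting at 488 nm, where BINA contributes fluorescent background. At 10 µM, I risk losing bursts before the fragment even goes in, and no later arithmetic will bring them back.

I'll make the mix with 1 µM BINA, from a tenfold diluted stock to hold the solvent constant. Alongside 10 mM glutamate, that should give me complete reorientation and bursts I can pick out.

I have no firm number for how bright BINA is, and 1 µM is only a practical starting point. I'll therefore read receptor-free blanks with and without it, including the fragment, at my measurement power. With a 0.16 ms interphoton cutoff, I want rates far below 6 kHz. For each condition and channel, I'll then take background rate times burst duration away from the raw counts.

I also need to know that my baseline is saturated. Our AF546 reorientation sensor should give the same active fraction at either dose. Measuring closure would be uninformative because glutamate does most of that unaided.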